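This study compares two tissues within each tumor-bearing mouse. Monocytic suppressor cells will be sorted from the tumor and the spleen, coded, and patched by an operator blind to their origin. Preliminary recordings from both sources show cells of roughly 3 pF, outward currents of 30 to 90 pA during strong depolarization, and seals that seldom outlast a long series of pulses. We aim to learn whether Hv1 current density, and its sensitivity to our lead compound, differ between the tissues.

Inclusion will not depend on a reversal potential or a sizable current at moderate voltage. In cells this small, residual leak pulls tail reversal toward zero. Either criterion would discard genuine recordings, especially from the tissue with less current, and could hide the difference we seek. We will use ramps, which reach strongly activating voltages only briefly.

1. Solutions will be strongly buffered and contain impermeant ions, at pH 6.2 inside and 7.4 outside.
2. From a holding potential of −80 mV, we will ramp from −60 to +150 mV over two seconds, every 10–15 seconds.
3. Each sweep will receive its own fit of I = aV + b between −60 and −30 mV. After checking that this segment is linear and subthreshold, we will subtract the line throughout. This is essential because a 2 GΩ seal passes about 70 pA at +145 mV, as much as the signal.
4. We will average two or three stable sweeps near +145 mV and divide by capacitance.
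5. The bath will pass through pH 6.4, 6.2 and 5.7 and back. Current should fall reversibly as threshold rises roughly 40 mV per unit.
6. Accepted cells must show that response, stable leak and baseline, and current clearly above subtraction error. These rules are reasoned rather than validated, so we will fix limits from pilot noise and drift and report exclusions by tissue.
7. At pH 7.4, we will measure I(drug)/I(baseline) at plateau against time-matched vehicle.
8. ClGBI at 200 µM will come last because washout is slow. It should remove roughly 75%, which supports identity without proving it alone.
9. Tissues will be compared using paired means from each mouse.

Ramps cannot distinguish block from slowed or shifted gating. Steps and tails in transfected cells will check gating and internal pH, as indirect support.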